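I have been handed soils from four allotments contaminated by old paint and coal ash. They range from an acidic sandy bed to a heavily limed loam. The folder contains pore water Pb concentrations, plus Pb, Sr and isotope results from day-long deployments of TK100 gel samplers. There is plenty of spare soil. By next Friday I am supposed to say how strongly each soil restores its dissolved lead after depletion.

If I just divide the two Pb columns, I could report strong resupply where there is little. TK100 sheds protons during uptake and apparently mobilizes sorbed Pb, giving something like three to ten times the Chelex result. The sandy bed worries me most, though I cannot assume that lime protects the loam.

So my first job is to deploy Chelex and fresh TK100 on identically prepared portions. I will get mass from M = ce(Vlayer + Veluate)/fe, pairing each eluate concentration with its proper recovery. Diffusion thickness, diffusion coefficient, window area and time then give cDGT = MΔg/(DAt), and R is cDGT over pore water Pb.

Chelex decides my answer, with R near 0.2 meaning limited resupply. A verified TK100 value above 1 signals mobilization, but lower values may be inflated too. If time runs out, I will label the old figures as upper bounds and leave them unscaled.

The acid explanation is not proven, so I will titrate the soils and compare face and bulk pH. I will keep TK100 for Sr and isotopes, cross-checking Pb ratios because paint and ash may differ.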